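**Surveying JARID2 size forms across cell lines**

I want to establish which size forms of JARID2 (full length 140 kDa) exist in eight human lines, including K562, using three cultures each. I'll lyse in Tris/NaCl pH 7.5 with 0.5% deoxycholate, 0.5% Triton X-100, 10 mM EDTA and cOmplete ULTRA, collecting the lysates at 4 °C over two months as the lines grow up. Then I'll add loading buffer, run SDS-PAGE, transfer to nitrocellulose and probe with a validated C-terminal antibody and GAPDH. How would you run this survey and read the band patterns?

The detail that matters is keeping lysates at 4 °C for up to two months before adding loading buffer. This detergent mixture leaves many proteases active, and inhibitors are neither complete nor stable enough for weeks of storage. JARID2 is large, with long disordered regions that are easily cut. Any fragment retaining the C-terminal epitope will look like a shorter form, even with a perfectly specific antibody.

That could change your conclusion. The earliest lysates will have had longest to degrade, so storage time could masquerade as a difference between lines. Replicates collected together could agree, and GAPDH is stable enough to look normal throughout.

I would lyse each culture on ice with fresh inhibitors, take an aliquot for protein assay, immediately heat the rest in SDS loading buffer, and store it at −80 °C. Alternatively, snap-freeze washed pellets and lyse them all together. Harvest at comparable densities, spread replicates across gels, and include a common reference sample.

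In those samples, a 140 kDa band indicates full-length protein, while reproducible smaller bands are candidate isoforms or cleavage products containing the C terminus. Check that they persist when cells are lysed directly in hot SDS and diminish after JARID2 knockdown. Forms lacking the C terminus will be invisible without an N-terminal antibody. Replace any lysates that have already spent weeks in the fridge, because their smaller bands cannot be assigned to the living cells.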